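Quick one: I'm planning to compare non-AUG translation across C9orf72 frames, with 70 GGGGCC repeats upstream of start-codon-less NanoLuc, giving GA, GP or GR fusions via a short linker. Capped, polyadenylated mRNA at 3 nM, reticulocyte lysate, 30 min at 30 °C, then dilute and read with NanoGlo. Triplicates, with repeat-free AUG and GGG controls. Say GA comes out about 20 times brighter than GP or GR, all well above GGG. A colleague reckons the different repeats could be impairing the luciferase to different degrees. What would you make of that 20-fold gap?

Let's ride along with one nascent protein. The ribosome initiates, makes about 140 residues of dipeptide repeat, then the linker and about 170 residues of NanoLuc. That takes roughly several minutes, leaving time for repeated rounds. NanoLuc folds quickly as a compact domain, needs no maturation, and generally tolerates N-terminal fusions.

Could its tail disable it before we read it? GP is flexible and soluble, GR can stick to RNA and ribosomes, and GA tends to aggregate. But our protein spends under half an hour at low concentration and is then diluted. We could plausibly see twofold or threefold differences in activity. To explain the whole gap, though, two chemically very different tails would each have to remove about 95% of activity relative to GA, the one most prone to aggregation. That is unlikely.

Our ribosome could also slow down in the repeat, particularly in GR, and finish fewer proteins. That may contribute, but it is a real difference in translation output, and only limits what we can say about initiation.

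So we should read the gap as substantially greater production in the GA frame, with all three frames translated above background. If we kept the native upstream sequence, its near-cognate CUG in the GA frame offers a natural explanation. We shouldn't call it exactly 20-fold more initiation. Our repeat-free controls don't measure tail effects, so AUG-driven versions of each fusion, comparing light per amount of protein, would refine the number, but are unlikely to overturn GA's lead.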